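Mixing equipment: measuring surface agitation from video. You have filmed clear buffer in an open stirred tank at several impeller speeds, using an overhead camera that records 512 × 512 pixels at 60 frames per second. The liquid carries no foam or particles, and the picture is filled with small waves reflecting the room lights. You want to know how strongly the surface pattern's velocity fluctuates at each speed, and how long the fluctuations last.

These images arise as wavelets tilt the surface and catch the light. Each highlight resembles its neighbors and keeps changing shape, so a Kanade-Lucas-Tomasi (KLT) tracker can leap to the wrong one, even with its default 31 × 31 window. Coarse pyramid levels probably add to the trouble by putting distant matches within reach. The leaps inflate variance and kurtosis and weaken correlations over time. Shrinking the window to follow the deformation leaves even less pattern to identify.

1. Make the window much larger and use one level, so that each match pools many wavelets and stays nearby. In MATLAB, use `vision.PointTracker('BlockSize',[129 129],'NumPyramidLevels',1,'MaxBidirectionalError',8)`. Expect it to run more slowly.

2. Leave that forward-backward limit at 8 pixels. The 0.25 pixels suitable for solids can discard most tracks on a liquid.

3. Detect minimum-eigenvalue features midway through each interval and follow them for 32 frames each way, which catches more short-lived features. Repeat from many seed frames.

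4. Calculate v(t) = x(t+1) − x(t), and subtract the mean over all tracks in that recording before computing fluctuations. Removing each track's own mean manufactures anticorrelation at long lags.

5. Check a short clip with windows of 31, 65 and 129 pixels, since these settings rest on qualitative tuning with only a few water movies. Overlay the tracks, look for isolated velocity spikes and note the surviving fraction. Go smaller only if leaps remain equally rare, and add a level only if real motion outruns the tracker. Success on a rigidly shifted test image does not establish accuracy on waves.

Report the result as image motion, which may differ from the buffer's flow. Large windows smooth out fine motion, overlapping windows are not independent, and retaining only complete tracks tends to understate variance and kurtosis.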